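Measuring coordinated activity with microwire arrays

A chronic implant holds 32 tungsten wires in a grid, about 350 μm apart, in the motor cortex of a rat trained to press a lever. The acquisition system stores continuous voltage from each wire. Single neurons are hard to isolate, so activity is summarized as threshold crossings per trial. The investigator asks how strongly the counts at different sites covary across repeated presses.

Such counts arise whenever the sum of nearby spikes and background voltage passes a threshold. Part of that background is common to groups of wires, and subtracting the array median leaves some of it behind. One fluctuation can therefore add a count at several sites, producing spurious correlation from events that resemble ordinary spikes.

Decorrelate the voltages first. High-pass at 300 Hz, discard dead wires and subtract the median to obtain X. From the eigenvectors E and eigenvalues Λ of its channel covariance, compute the whitening matrix W = E(Λ + εI)^(−1/2)Eᵀ, with a small ε guarding against near-zero eigenvalues. Identify excursions over 3σ in WX and repeat the calculation on X without them. This keeps spikes from shaping the noise estimate. Apply the revised matrix to every sample, set a provisional threshold six background standard deviations below zero, and inspect the waveforms.

The benefit is not well established for microwires. Judge it by whether coincidences within ±0.5 ms fall toward chance, roughly the other wire's rate times 1 ms. If they begin there, expect little gain.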